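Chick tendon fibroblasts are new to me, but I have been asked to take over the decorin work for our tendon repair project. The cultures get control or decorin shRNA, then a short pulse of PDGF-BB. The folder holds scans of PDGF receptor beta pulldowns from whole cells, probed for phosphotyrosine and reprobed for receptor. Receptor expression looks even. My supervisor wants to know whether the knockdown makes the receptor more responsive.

Even expression tells me how much receptor the cells contain. What I don't know is how much PDGF could touch, and removing a matrix component might change that. If the exposed pool were halved and each exposed receptor were twice as active, these scans would look as though nothing had happened.

So the next plating needs extra dishes that never see PDGF, as stimulation would pull receptor inside. I'll label them intact with sulfo-NHS-biotin, quench, lyse and recover the labeled proteins on streptavidin beads. Receptor divided by transferrin receptor in that material gives S. The input gives total receptor, T. The matching pulldowns give R, phosphotyrosine over receptor with vehicle subtracted.

Setting each control value to one within a plating, I'll work out R × T/S, or simply R/S if totals really match, and average afterward. My supervisor should see overall phosphorylation, surface abundance and this per-surface-receptor index side by side.

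I have no evidence yet that decorin moves this receptor. Before believing any shift, I want clean no-biotin and cytosolic controls, and steady transferrin receptor.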